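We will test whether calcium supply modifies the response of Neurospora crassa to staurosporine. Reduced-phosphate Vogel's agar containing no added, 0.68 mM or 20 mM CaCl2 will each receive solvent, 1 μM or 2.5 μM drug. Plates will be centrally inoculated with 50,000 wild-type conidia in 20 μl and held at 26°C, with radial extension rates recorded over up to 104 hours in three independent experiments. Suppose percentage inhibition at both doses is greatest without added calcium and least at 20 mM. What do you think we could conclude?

You could conclude that calcium supply modifies staurosporine sensitivity: extra calcium protects radial growth, while omitting it increases inhibition at both doses.

Could the media themselves be starving or poisoning the fungus? They would need to impair growth severely to undermine the comparison, and that is unlikely. Agar and other ingredients supply trace calcium, Neurospora readily tolerates 20 mM, and reduced phosphate limits precipitation. Each medium also has its own solvent control, so percentage inhibition allows for modest baseline differences. Calcium toxicity would hardly explain why the highest concentration gives the most protection.

Present the absolute extension rates alongside percentage inhibition, with the variation across the three experiments.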